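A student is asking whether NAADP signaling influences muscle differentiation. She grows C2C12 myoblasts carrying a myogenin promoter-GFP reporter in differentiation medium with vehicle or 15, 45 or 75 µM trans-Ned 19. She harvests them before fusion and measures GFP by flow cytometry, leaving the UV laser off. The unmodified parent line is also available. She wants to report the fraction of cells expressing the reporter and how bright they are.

Question 1. The usual approach is to copy a vehicle gate onto every sample, but here that can count negative cells as positive. Why?

Answer. Trans-Ned 19 is fluorescent, and although it is excited in the UV, it can contribute to the GFP channel with that laser off. Higher concentrations can carry more negative cells past the boundary, mimicking differentiation in every replicate. This behavior is documented by only one laboratory, so she must establish its size in her own cells and instrument.

Question 2. How should she obtain her two measurements?

Answer. Above all, she needs a separate negative control for each concentration. She runs the parent line beside the reporter line in vehicle and at 15, 45 and 75 µM, with identical medium, exposure, washing and acquisition. She keeps the UV channels unused and examines the other detectors for compound signal. She then finds the 99.5th percentile of each parental sample and counts reporter cells above the value for their own dose. For brightness, she subtracts the same-dose parental median on a linear scale, because the drug adds light to expressing cells as well. A shared gate is acceptable if the parental cells do not shift at any dose.

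Question 3. How can she tell whether a remaining change is real?

Answer. She applies the vehicle gate to treated parental cells to get the false-positive fraction, f, and to treated reporters to get the observed fraction. If both rise equally, background may be the whole explanation. Assuming true positives exceed that gate, (observed − f)/(1 − f) should come close to her dose-specific result. She then measures myogenin independently, for example by western blot, and tries a different antagonist, such as BZ194, which requires about ten times the concentration. She also tracks proliferation, since doses that affect division differently are not interchangeable.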